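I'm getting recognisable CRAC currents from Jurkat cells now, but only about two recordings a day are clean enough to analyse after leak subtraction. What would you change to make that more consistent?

I'd work on seal stability first, since a few picoamps of drift rivals the whole current. Use fire-polished 3 to 5 MΩ pipettes, aim for 10 GΩ, and abandon poor seals immediately. Split cells the day before, change coverslips every half hour, and keep perfusion gentle.

Then enlarge the signal with 20 mM external calcium. Use a caesium internal with 10 mM BAPTA, plus 8 mM MgCl₂ to suppress TRPM7, and keep the bath slightly hypertonic to prevent swelling currents. Hold at 0 mV, ramp every two seconds, and measure at −80 mV.

Passive depletion leaves time to average the first few ramps for subtraction. Finish each cell with 10 to 20 µM lanthanum too, because that second leak estimate often rescues a recording whose early baseline drifted.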